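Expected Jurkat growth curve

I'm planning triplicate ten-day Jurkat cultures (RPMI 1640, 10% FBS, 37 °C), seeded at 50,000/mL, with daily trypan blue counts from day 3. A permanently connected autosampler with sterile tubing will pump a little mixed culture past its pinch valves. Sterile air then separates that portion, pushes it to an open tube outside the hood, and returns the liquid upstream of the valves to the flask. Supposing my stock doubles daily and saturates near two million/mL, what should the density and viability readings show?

Daily doubling from 50,000/mL gives about 0.4 million/mL on day 3, 0.8 million on day 4 and up to 1.6 million on day 5, levelling off near two million on day 6 or 7. An initial lag could delay this by about a day.

Bacteria entering from the open outlet could cut that curve short, clouding the medium and killing the cells early. For that to happen, they would have to reach the liquid that returns to the flask. That liquid stays upstream of the valves, however, while anything approaching the outlet travels only outward, followed by sterile air. Between samples, bacteria would face an air-purged line and a closed pinch valve, with no standing column of medium to swim through. Contamination by this route is unlikely over eight daily samplings.

The ordinary batch curve should hold. Expect viability of roughly 95% through day 5 or 6, then a progressive fall in viability and live density over days 8 to 10 as the medium is exhausted, with total counts declining more slowly.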